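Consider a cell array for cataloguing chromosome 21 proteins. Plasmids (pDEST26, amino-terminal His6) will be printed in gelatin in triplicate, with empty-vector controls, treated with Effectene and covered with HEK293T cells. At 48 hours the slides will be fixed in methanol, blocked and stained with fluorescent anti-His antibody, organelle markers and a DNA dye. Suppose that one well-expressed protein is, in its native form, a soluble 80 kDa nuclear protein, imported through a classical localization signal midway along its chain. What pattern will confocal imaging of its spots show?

I start with what the transfected cells will make: an 80 kDa protein with a short addition at its amino terminus. It is too large to diffuse efficiently through nuclear pores, so its distribution depends on importins recognizing its localization signal. HEK293T cells have that machinery, and 48 hours is ample for accumulation.

Could the His6 tag misdirect it? An amino-terminal tag can disrupt a mitochondrial presequence or a secretory signal peptide, since these depend on their position in the chain. This protein's signal, however, is internal, hundreds of residues away. The tag and its linker would have to cover that signal in the folded protein, or cause substantial misfolding, and neither is likely for such a small addition.

I also wonder about methanol, which can extract some soluble protein and shrink nuclei. To change the assignment, it would have to remove nearly all of the nuclear pool. Methanol precipitates most large proteins in place while opening the nucleus to antibody, so I expect at most some loss of brightness and fine detail for a well-expressed protein. Anti-His antibodies can also recognize endogenous histidine-rich nuclear proteins, but that background should be weak by comparison, and the empty-vector spots will show its level.

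I therefore expect clusters of transfected cells with bright nuclear anti-His staining over all three spots, lying within the DNA-stained area and not following the cytoplasmic organelle markers. The likeliest pattern is diffuse nucleoplasmic staining, often with darker nucleoli, and little cytoplasmic signal. Brightness will vary between cells, the strongest expressers may show some cytoplasmic protein, and occasional mitotic cells will stain throughout. Untransfected neighbours and empty-vector spots should show only background. The protein will be correctly catalogued as nuclear.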